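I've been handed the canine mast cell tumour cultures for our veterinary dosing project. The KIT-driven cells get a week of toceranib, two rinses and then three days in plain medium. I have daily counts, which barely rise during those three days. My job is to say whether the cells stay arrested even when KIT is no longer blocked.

Ordinarily I'd count those days as a drug holiday, but rinsing doesn't prove that KIT restarted. I don't know its recovery time here. I'll repeat the handling and blot phospho/total KIT daily, continuing beyond day three if necessary. From those ratios, I'll calculate recovery as (rinsed − on-drug)/(untreated − on-drug). ERK won't settle it, since other receptors feed it. Flat counts with recovery near one would support lasting arrest. Until then, I can only report little growth in toceranib-free medium, with KIT possibly still suppressed.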